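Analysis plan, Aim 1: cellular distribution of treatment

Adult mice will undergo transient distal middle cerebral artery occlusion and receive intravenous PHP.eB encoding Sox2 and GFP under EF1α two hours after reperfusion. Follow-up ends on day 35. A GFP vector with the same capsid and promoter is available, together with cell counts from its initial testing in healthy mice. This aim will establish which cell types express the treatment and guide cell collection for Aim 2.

Distribution is conventionally inferred from the matched reporter, but that practice ignores the effects of injury and cargo on the endothelium through which PHP.eB enters. Either can shift the endothelial share of labeled cells by tenfold or more. Support for the cargo effect is limited to a narrow set of conditions with NeuroD1, so its size and direction for Sox2 must be measured.

Primary group. All conclusions about treatment distribution will come from occluded mice given the Sox2 construct at the therapeutic dose, route and time. Occluded and healthy reporter groups will serve only as comparators. Because Sox2 may change cell identity, independent lineage tracing will be included.

Sampling. Brains will be collected on days 3, 7 and 35, so that short-lived endothelial or astrocytic expression is captured.

Classification. GFP will be co-stained with CD31, NeuN, GFAP, Iba1, Olig2 and Sox2, with comparators indicating native Sox2 levels. The receptor Ly6A will also be stained, and any association will be treated as correlational.

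Quantification. Each animal will contribute percentages and densities for core, peri-infarct and contralateral tissue separately, since a change in infarct size alters the tissue sampled.

Collection for Aim 2. For each vector, animals per pool will equal N / (Y × f), rounded up, where N is the number of cells required, Y is the GFP-positive yield per animal and f is that vector's own target fraction. Cytometry will verify yields. If labeled endothelium is scarce, both arms will be sorted on CD31 irrespective of GFP. Total GFP-positive pools will not be used to estimate treatment effects, because their composition may differ.

Unlabeled populations. These will be assayed for vector-derived Sox2 RNA and vector genomes before being reported as negative.

Interpretation. Counts will not be used to choose among altered barrier crossing, silencing, weaker expression and cell loss. Findings will not be extended to intracranial delivery, or to primates, which lack this Ly6A-dependent entry route.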